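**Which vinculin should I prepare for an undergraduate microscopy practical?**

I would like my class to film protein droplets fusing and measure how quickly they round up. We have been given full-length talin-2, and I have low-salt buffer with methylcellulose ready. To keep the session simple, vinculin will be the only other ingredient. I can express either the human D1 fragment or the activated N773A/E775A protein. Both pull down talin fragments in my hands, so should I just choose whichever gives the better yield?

**Best answer:** Neither is likely to give your class droplets. Make full-length vinculin with K944Q, R945Q and K1061Q on top of N773A/E775A. Its head grips its tail at two places, and your double mutant loosens just one. With no other activator, both must let go before closed talin-2 will condense. D1 probably fails because it cannot bridge talin dimers, something your pull-down does not test. This holds for low-salt, crowded buffer, so rehearse with your own stocks, allowing an hour at room temperature, and check the construct first if nothing appears.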